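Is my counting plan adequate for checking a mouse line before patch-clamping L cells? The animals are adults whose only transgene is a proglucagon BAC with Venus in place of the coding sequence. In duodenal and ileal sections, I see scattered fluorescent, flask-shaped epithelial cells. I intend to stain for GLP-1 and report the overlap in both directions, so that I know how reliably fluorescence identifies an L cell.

Your signal arises because the proglucagon promoter drives Venus directly, so cells glow while they express the transgene and for as long as the protein lasts. GLP-1 co-staining is the appropriate test of that.

More work is needed when a proglucagon BAC drives Cre. Recombination leaves a permanent mark, and those mice acquire labelled, hormone-negative mesenchymal cells in their villus cores after birth. That calls for vimentin, α-smooth muscle actin and separate lamina propria scoring. Your animals carry no recombinase, and the direct reporter is not known to label that population, so go ahead as planned.

Choose fields without regard to Venus brightness, include a control lacking primary antibody, and mark cells in each channel independently. Divide double-positive cells by all GLP-1 cells to find how many L cells you can see. Divide double-positive cells by all Venus cells to find how often a fluorescent cell is an L cell. Report both by mouse and region. The second ratio matters most when choosing cells to patch.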